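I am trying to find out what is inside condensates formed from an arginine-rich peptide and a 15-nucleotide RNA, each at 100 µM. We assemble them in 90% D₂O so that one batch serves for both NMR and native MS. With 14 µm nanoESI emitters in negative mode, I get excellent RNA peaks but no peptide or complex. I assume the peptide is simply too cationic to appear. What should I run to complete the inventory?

Make the same condensates in H₂O and spray them first. Cationic peptides can give intense negative ions from ordinary water, yet disappear in D₂O while RNA persists. Sodium adducts probably split their signal until it sinks into the noise.

Keep your concentrations and 14 µm openings, and compare 0, 10, 25, 50 and 90% D₂O in replicate. Switch polarity on each emitter without adjusting the tuning. For both components in both polarities, calculate the H₂O-to-D₂O ratio of signal-to-noise at the most intense peak. Look for lengthening sodium ladders with steps of about 22/z, or 21/z for replacement of deuterium. If these accompany a peptide loss mainly in negative mode, the solvent is the likely culprit.

For partial recovery at 90%, move to 1 µm emitters. Ammonium acetate also helps, as does in-source activation of roughly 100 V, but activation could destroy the complex you want.

Experience with such mixtures is slight, so base your inventory on all these spectra. Get the proportions by quantitative NMR, because in H₂O the peptide may conceal the RNA.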